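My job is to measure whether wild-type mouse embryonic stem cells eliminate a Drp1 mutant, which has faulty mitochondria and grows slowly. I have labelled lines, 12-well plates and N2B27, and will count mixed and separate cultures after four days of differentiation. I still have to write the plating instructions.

Slow growth could mimic losing, but the separate cultures account for that.

What remains unspecified is food per cell. Nutrition left to chance can decide a result that gets credited to something else. Early-weaned mouse pups show apparent separation stress on recovery gel but little on moistened chow, possibly because the gel undernourishes them.

Here, underfeeding would hide the effect instead. These losers depend on a starvation response that proline represses. A crowded well probably runs out of proline, so I might report an escape from competition that I had arranged myself.

Sparse plating should favour elimination. I'll write down 40,000 cells of each genotype per well, 80,000 for monocultures, and daily replacement of medium containing 0.2 mM proline. Since other groups' results are mixed, I'll also try half and twice those numbers, count on days three and four, and keep whichever gives most elimination with healthy monocultures.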